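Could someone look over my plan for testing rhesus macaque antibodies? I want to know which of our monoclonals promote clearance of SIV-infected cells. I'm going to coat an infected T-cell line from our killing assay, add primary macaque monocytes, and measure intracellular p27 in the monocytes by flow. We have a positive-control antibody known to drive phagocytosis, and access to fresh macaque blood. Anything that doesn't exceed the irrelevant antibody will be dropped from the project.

Before dropping anything, show that your target can give a signal. With human monocytes and HIV, a standard cytotoxicity line can give no measurable uptake while infected primary CD4+ T cells give plenty, although results vary from lab to lab. Whether that extends to macaque cells isn't established, but it would make you discard active antibodies, so compare both targets. These conditions from the human assay are a starting point.

1. Prepare your infected line alongside activated, infected primary macaque CD4+ T cells. Stain both for p27, aiming for about 10–40% positive cells.
2. Dispense 30,000 targets per well. Give each type your positive control, a matched irrelevant antibody or no antibody for 30 minutes at 37°C. Start with 0.05–1 µg/mL.
3. Label one preparation of monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C, then wash.
4. Add 90,000 monocytes to each well and incubate for three hours at 37°C.
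5. Wash and stain a surface marker carried by your targets, such as CD3, to spot cells stuck to monocytes. Fix with 4% paraformaldehyde, permeabilize, and stain p27.
6. Draw the p27 gate from each target's no-antibody well. Take the percentage of positive labeled monocytes with active antibody and subtract the percentage with irrelevant antibody.

Virions and fragments can also carry p27 into monocytes, so use imaging if you intend to say that whole cells were eaten.

If both targets give a clear difference, keep your convenient line. If only one does, screen on that one. If neither does, look at whether the antibody binds the targets and whether your monocytes express the appropriate Fc receptor. Should the comparison be impossible, primary CD4+ T cells are the first thing to try. Drop candidates only from runs in which your positive control clearly works.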